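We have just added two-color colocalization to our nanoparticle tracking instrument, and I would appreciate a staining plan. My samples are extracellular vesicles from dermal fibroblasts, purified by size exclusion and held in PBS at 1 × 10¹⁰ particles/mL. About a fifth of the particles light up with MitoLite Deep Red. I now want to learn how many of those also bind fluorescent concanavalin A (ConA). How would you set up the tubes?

The customary dye cocktail could hide nearly all of that fifth, because ConA can suppress MitoLite detection during co-incubation even though they bind different things. Instead, incubate 10 µL of vesicles with 1 µL of MitoLite working solution, protected from light. After a provisional hour, add 1 µL of ConA. At two hours, dilute to 1 mL with PBS and measure. Support for this schedule is limited, so run each dye alone alongside. Each channel's fluorescent-to-scatter ratio should approach its single-stain value, although MitoLite may still lose up to about a third.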